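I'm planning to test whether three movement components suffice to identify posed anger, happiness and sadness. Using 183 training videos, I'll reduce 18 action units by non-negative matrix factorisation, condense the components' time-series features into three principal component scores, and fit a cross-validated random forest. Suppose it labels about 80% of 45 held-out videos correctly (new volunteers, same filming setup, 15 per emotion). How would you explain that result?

Let's follow the signal from the face to the score. A volunteer poses, and tracking turns the video into 18 action unit traces, leaving behind most appearance information and any untracked movement. Factorisation keeps three patterns of units that act together and drops the remainder. Time-series features then summarise those patterns, losing some timing detail, and principal component analysis reduces the summaries to three scores. Each step can discard information about emotion, but none can manufacture it when we apply the training transformations unchanged to new videos.

Could something besides expression travel down that chain? Resting facial shape and lighting can bias action unit estimates. However, our test volunteers are new, so memorising faces won't help, and the filming setup is shared. A nuisance would have to track the emotion labels strongly in both sets, and we have no reason to expect that.

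Next we reach the forest, and we might wonder whether the separation comes from our choice of classifier. The forest sees only those three scores. If they held no information, it could memorise the training set and would still average about 15 of 45 on the test set. We get about 36, more than six standard deviations above chance. Another classifier might do somewhat better or worse, but to show that the information is there, we need only one that can extract it.

So we can explain the result directly: these posed emotions produce different, reasonably consistent movement patterns, and three components preserve enough of them to identify about 80% of new videos, with a 95% interval of roughly 65–90%. Smiling with cheek raising, brow lowering with lid tightening, and inner brow raising with lowered lip corners are plausible contributors, which we can check in the loadings. Three components suffice at that accuracy in this setup, although we haven't shown that three is the minimum.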